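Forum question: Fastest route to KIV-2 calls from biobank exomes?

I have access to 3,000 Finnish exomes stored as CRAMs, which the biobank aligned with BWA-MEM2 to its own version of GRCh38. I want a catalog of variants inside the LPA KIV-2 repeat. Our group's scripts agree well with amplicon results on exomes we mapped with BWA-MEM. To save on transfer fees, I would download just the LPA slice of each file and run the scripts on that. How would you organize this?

Best answer: What stands out is that the biobank used a different aligner and its own reference. Your slice would contain whatever that pipeline assigned to LPA, already divided between KIV-2 and similar kringles. Realigning to one unit neither recovers missing reads nor removes impostors. Accuracy can fall substantially even between nominally equivalent aligners, so your validation does not cover these files.

Work from complete CRAMs, on the biobank's platform if transfer is expensive. Decode them with the biobank's reference, group by read name with samtools collate, and write paired reads with samtools fastq. Remap everything genome-wide using your validated aligner, version, options and reference. Then extract with strict, subtype-matched boundaries, keeping multimappers, and call against one unit.

There is little evidence about which upstream changes matter. You can test yours by processing a subset both ways, including KIV-2B carriers and noncarriers. Use the existing alignments only if the calls match. Also check some samples against amplicons, and be suspicious if KIV-2B variants appear in nearly everyone.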